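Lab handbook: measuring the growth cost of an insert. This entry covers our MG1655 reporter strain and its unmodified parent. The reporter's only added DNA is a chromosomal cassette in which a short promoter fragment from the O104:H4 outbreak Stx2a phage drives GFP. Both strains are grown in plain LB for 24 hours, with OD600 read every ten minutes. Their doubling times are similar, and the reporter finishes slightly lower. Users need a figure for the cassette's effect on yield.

K-12 carrying the whole outbreak prophage or a close relative can lose most of its OD early in stationary phase, apparently through induction and lysis. This reporter has only a promoter fragment, with none of that phage's replication or lysis genes, so the standard yield comparison applies.

1. Start at least three independent cultures per strain at equal OD, so that inoculum differences do not bias the comparison.

2. Distribute both strains across the inner wells and include sterile LB. This limits position effects and provides a blank to subtract.

3. Fit the straight portion of ln(OD) against time and divide ln(2) by the slope. This gives the doubling time without distortion from lag or saturation.

4. Calculate yield cost as 1 − (reporter final OD/parent final OD). Dilute samples that exceed the reader's linear range, because high readings compress differences.

5. Report the mean cost with a confidence interval across independent cultures, since a small gap may be noise. A reproducible gap can be recorded as the growth cost associated with the cassette.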